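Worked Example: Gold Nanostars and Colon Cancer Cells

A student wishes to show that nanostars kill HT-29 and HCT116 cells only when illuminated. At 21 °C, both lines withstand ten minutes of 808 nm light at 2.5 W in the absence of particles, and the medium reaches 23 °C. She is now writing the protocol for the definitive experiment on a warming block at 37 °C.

She should plan on 2.5 W harming her controls. Cells that begin at body temperature may withstand only a fifth to a third as much power, here about 0.5–0.8 W. Carrying over the two-degree rise predicts almost no thermal dose, but the medium can be a poor guide to the illuminated cells, and injury begins at only 41–45 °C. Neither the explanation nor the exact reduction is firmly established, so she needs a fresh power series.

On the block, with her final plate, volume and timing, she should expose each line without nanostars to 0, 0.25, 0.5, 0.75, 1 and 1.25 W. Beginning at 0.8 W could miss every safe setting.

The next day, she should express background-subtracted metabolic signal relative to unexposed wells warmed equally long, supported by counts and a death stain. The more sensitive line sets the power, which must precede any decline and leave 90% viability in three repeats. She can then load a nontoxic nanostar dose, wash, and test light and particles separately and together against untreated cells.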